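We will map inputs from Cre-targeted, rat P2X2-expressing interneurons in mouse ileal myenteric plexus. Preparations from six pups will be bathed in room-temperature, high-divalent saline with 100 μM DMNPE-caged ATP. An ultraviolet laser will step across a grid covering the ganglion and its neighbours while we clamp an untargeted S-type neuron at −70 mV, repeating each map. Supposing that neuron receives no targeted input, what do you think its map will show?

The electrode reports any current that follows ATP release, whichever cell or receptor produces it. The map is specific to targeted interneurons only if other cells ignore ATP, and in the myenteric plexus they do not. Many myenteric neurons, including most S-type neurons, have native P2X receptors, notably P2X2, and ATP is a normal fast excitatory transmitter there.

Uncaging over the recorded soma or its nearby processes should therefore produce a direct inward current at −70 mV. Even partial photolysis of 100 µM cage could give roughly tens of micromolar ATP, within the activating range of native receptors. Overexpression may make targeted cells more sensitive, but nothing here establishes a dose that excites them alone.

Uncaging elsewhere can also fire untargeted neurons that synapse onto the recorded cell, producing real synaptic currents. High-divalent saline raises spike threshold and suppresses polysynaptic spread, so it may reduce these responses, but it will not reliably remove them. Repeated maps will reproduce both kinds of signal, and laser-only controls will reveal neither.

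The map will most likely show a strong hotspot around the recorded neuron, probably with additional sites in the same or neighbouring ganglia that resemble targeted inputs. Responses therefore cannot be assigned to the Cre population. Identical mapping in littermates lacking the transgene would show this background, while P2X antagonists would also block the intended actuator. A trigger that the plexus lacks, such as Cre-dependent channelrhodopsin, is the better choice.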